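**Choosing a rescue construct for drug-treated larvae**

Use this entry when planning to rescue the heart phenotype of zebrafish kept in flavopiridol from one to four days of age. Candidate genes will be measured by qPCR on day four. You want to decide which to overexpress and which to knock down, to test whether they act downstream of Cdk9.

1. **Get early expression data before ordering anything.** In whole larvae at 3 µM, gata4 drops and later exceeds controls, even with daily dosing. Day-four data could have you knocking down a gene that inhibition initially lowers.
2. **Pair RNA with polymerase II phospho-Ser2 a few hours into treatment and on day four.** Phosphorylation normalises by then at that dose. Use age-matched vehicle larvae and a reference RNA shown to be stable.
3. **Compare transcripts even if phosphorylation stays down.** Cancer cells on other CDK inhibitors show RNA rebound despite suppression.
4. **Sort the candidates.** A lasting change with equally low phosphorylation justifies using day four. Fading, reversed or late-only changes, or recovered phosphorylation, support only a prolonged-exposure response. If phosphorylation never drops, fix the dosing first.
5. **Treat the earliest inhibited sample's direction as your hypothesis.** Check it by Cdk9 knockdown with protein loss quantified, since the drug inhibits other kinases.
6. **Design the rescue to oppose the confirmed change.** Overexpress genes that fall, and knock down those that rise.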